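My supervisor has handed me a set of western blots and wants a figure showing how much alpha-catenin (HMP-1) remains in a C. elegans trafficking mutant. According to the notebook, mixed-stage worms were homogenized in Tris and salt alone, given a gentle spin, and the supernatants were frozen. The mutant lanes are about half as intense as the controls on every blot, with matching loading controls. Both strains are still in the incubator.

The routine would be to average the normalized bands, but that would only tell me how much HMP-1 escaped the pellet. With no detergent present, a gentle spin can collect a substantial, genotype-dependent part of a junctional protein. Suppose a fifth sedimented in controls and three fifths in mutants. Identical totals would then give a ratio of 0.4/0.8, exactly my apparent halving.

The frozen supernatants cannot settle this, so I need fresh, stage-matched worms. For the figure, I'll boil roughly 100 adults in 60 µl of SDS lysis and sample buffer and load about 25 worms' worth with no spin.

To explain the old blots, I'll reproduce that homogenization, retain input, and make each pellet up to its supernatant's volume. After boiling in sample buffer, equal volumes go on the gel. The two bands should together match the input, and the pellet's share of their sum shows what each strain was losing.

I'll repeat this on separate preparations. Unless the unspun total is lower, my legend won't say that HMP-1 is depleted.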